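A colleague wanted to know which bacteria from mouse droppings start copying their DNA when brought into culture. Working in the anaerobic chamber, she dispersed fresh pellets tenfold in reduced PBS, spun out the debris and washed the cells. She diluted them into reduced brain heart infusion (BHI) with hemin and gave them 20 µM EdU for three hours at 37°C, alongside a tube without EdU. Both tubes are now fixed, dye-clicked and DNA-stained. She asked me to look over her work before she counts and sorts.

I found nothing to change. This kind of labeling fails when the cells have only buffer-diluted fecal supernatant to live on, probably because it cannot support replication. Her cells left that liquid behind at the wash and spent the three hours in rich broth, so the problem does not arise. She should divide positive events by all DNA-stained cells, subtract the same fraction from the clicked no-EdU tube, and sort as planned. The result will describe replication potential in BHI, which suits her question about culture.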